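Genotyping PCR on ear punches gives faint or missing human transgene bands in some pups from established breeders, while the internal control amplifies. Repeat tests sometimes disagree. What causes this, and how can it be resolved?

The likeliest cause is variable crude ear lysate in a marginal PCR. The internal control is often shorter or more efficient, so it survives inhibitors or low template and outcompetes the transgene. Rerun a few doubtful samples neat, at 1:5 and at 1:20, with the transgene primers alone. Improvement on dilution means inhibition, while recovery in neat lysate points to competition, so keep the reactions separate or cut the control primers two- to fourfold.

For more consistent DNA, heat each punch in 75 µL of 25 mM NaOH with 0.2 mM EDTA at 95°C for 30 to 60 minutes, neutralize with 75 µL of 40 mM Tris-HCl, and use 1 to 2 µL. If known positives are also weak, replace the primers and master mix and run an annealing gradient.

Faint bands can also be carryover into true negatives. Clean the punch between pups, stay at or below 35 cycles, and include water, wild-type and known hemizygous controls. A band in either negative control means contamination. Check the parents' genotypes too, since a hemizygous by wild-type cross should give half negative pups.

For anything still ambiguous, take a fresh punch, column-purify the DNA and use copy-number qPCR or a commercial genotyping service. If the protein is expressed on blood cells, flow cytometry is a useful final check before breeding.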